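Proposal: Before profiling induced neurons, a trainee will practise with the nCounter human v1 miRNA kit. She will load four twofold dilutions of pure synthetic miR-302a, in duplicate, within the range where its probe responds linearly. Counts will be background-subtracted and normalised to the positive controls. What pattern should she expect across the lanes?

Review: Most readers would ask about lane-to-lane processing differences, but the positive controls correct for those. The plan also resembles work in which a detection step favours some sequences and makes others seem absent. Genome assemblies built from short reads, for instance, can omit whole gene clusters from GC-rich bacteria, possibly through library bias.

That distortion needs a mixture whose members are recovered unequally. In induced neurons, this kit can miss miR-124 although qRT-PCR indicates that it dominates. Profiles of those cells need qPCR of expected miRNAs, with missing counts estimated from anchors measured on both platforms and all shares recomputed.

These tubes, however, hold one sequence, which the probe is known to detect. There is no second member to lose, and the same recovery applies to every dilution. Run the exercise as written, plot normalised counts against input, and expect them to halve at each step.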